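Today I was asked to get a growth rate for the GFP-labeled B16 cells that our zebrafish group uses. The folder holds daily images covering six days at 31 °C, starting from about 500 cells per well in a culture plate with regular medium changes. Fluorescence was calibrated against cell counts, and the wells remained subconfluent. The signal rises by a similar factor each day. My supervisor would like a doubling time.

Is one rate enough? I would hesitate if these cells were in larval yolk, where grafts may stall, shrink, or grow and then fall, possibly through host rejection. Labs see different courses there, so I would check mine daily at two injection sites. But these cells grew in wells, with no yolk or host, and their increase is steady. I will fit the natural log of background-corrected fluorescence against time for each well, glance at the residuals, and report ln(2)/slope as the doubling time in culture at 31 °C.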